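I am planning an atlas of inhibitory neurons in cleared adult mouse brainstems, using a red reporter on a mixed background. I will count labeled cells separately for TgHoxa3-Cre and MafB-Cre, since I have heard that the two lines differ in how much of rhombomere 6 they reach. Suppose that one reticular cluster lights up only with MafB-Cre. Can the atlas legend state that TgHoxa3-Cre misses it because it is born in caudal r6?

Not as a fact, although it would be your best explanation. At E11.5, MafB-Cre recombines all of r6 and TgHoxa3-Cre does not. The difference is large enough for TgHoxa3-Cre to miss the Lbx1/Phox2b group beside the nucleus ambiguus, whose likeliest source is caudal r6. With your reporter, background and lineage, expect a similar gap and check for it.

An adult reporter image records Cre activity at any point in a cell's history. Your cluster could therefore also light up through recombination just past r6 or through Cre expression long after its birth. I would proceed as follows.

1. Cross both drivers separately to your reporter, and collect embryos when these inhibitory neurons are being specified.
2. Stain for Hoxb4 to locate the r6/r7 boundary, along with a marker of your lineage. Confirm that MafB-Cre fills r6, and find where TgHoxa3-Cre labeling falls short.
3. Inspect the r7 side for MafB-Cre labeling in that lineage. Labeled precursors there would keep r7 in contention.
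4. Look for Cre transcript or protein in the cluster at several later embryonic and postnatal ages. Expression there could label the cells regardless of their birthplace.
5. Add an Egr2-Cre cross, which marks r3 and r5, and score the labeled fraction per animal for all three drivers, ideally with a nuclear reporter. All three together indicate r5, while the two r5/r6 drivers without Egr2-Cre indicate rostral r6.
6. If a floxed allele of a gene these neurons require is available, disrupt it with each driver. Loss with MafB-Cre alone would corroborate the tracing.

Offer no mechanism for the gap in the transgene's activity, since its cause is unknown. Until steps 3 and 4 have excluded the alternatives, have the legend say that the cluster is labeled by MafB-Cre but not TgHoxa3-Cre and most likely derives from caudal r6.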